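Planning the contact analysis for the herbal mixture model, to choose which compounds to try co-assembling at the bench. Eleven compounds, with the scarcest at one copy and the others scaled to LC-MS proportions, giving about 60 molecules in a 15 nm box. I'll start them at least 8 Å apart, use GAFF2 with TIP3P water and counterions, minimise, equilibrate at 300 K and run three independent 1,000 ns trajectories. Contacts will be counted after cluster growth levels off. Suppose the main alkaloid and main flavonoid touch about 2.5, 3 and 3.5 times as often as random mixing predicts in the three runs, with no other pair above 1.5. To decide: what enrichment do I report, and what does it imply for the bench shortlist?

Sixty molecules in a 15 nm box is roughly 30 mM in total, probably well above the bench concentration. That will speed up clustering and could influence cluster size and shape. Would it change which pair to try first? Crowding would have to favour this pair selectively, but all eleven compounds share the box, and the random-mixing baseline already accounts for their abundance. The solutes occupy only about 1 to 2% of the volume, so they aren't being forced together by lack of space. I am only ranking partners, and the same pair leads in three independent runs, with its lowest value well clear of every other pair. Concentration is unlikely to overturn that choice.

Report an alkaloid–flavonoid contact enrichment of 3.0 ± 0.5-fold over random mixing (mean ± SD, three trajectories, range 2.5 to 3.5), with all other pairs at or below 1.5. State the simulated concentration and contact cutoff alongside it.

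The main alkaloid and main flavonoid go first for bench co-assembly, starting near their LC-MS ratio, with each compound alone for comparison.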